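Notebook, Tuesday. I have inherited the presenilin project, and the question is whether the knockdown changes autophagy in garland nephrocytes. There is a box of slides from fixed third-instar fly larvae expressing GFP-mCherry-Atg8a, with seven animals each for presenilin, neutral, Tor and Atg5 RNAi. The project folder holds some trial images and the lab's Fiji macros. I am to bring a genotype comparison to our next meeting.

The fluorescence on these slides is whatever reporter each cell had made and not yet destroyed when it was fixed. Garland cells are highly degradative, and autophagy seems to clear the reporter almost as soon as it captures it. An active cell should therefore look faint even if it is full of autolysosomes, while a blocked cell should fill with signal.

That rules out a spot-counting macro. I cannot expect big vesicles like those in fat body, and a threshold might find the most objects in the blocked cells. Could red rescue the analysis? I doubt it, since cleaved mCherry may linger in clumps, spoiling both red-only area and color ratios. What I need is overall green intensity, with less green meaning more autophagy.

First I will check the crosses for matching driver, temperature and UAS count, because unequal production would undermine everything. At the microscope, I will find one setting that keeps Tor cells above background and Atg5 cells below saturation.

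Next I will outline whole cells in the plane through their nuclei and record mean GFP minus background. For every larva, I will average the three brightest representative cells and divide by the mean of the neutral animals. That gives me seven replicates per genotype to compare with the control. A presenilin value under one would suggest extra autophagy, and a value over one would suggest a deficit.

How far can I trust this? The evidence is thin and other labs do not all agree, so I must see Tor go down and Atg5 go up on my own slides. Even then, I have only a relative index, which cell size or protein synthesis could shift. If presenilin has an effect, I will request electron microscopy, check that plain GFP is unaffected, and test whether Atg5 co-knockdown reverses any dimming.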